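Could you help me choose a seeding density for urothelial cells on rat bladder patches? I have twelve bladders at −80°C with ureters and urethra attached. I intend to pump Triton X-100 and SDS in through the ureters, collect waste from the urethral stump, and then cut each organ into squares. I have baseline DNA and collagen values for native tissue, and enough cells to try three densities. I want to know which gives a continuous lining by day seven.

Change the scaffold preparation first: cut off each bladder's apex before pumping. With only the urethra as an exit, the organ fills. Expect a thinner wall, two to three times more residual DNA, and the loss of half or more of the collagen and glycosaminoglycans. You would be optimizing density on damaged matrix.

Thaw at room temperature, remove the apex, and feed both ureters through 26-gauge needles at 3 ml/min. Run 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and deionized water for 24 hours. Widen the opening if anything pools.

Support for these settings is limited, so check a pilot for nuclei with DAPI, and compare its DNA, collagen, glycosaminoglycans and thickness with native tissue. DNA above 50 ng/mg dry weight may call for a nuclease step. Confirm that a scaffold extract is not cytotoxic.

Then give patches from each bladder all three densities, and choose the lowest that consistently covers the surface on day seven.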